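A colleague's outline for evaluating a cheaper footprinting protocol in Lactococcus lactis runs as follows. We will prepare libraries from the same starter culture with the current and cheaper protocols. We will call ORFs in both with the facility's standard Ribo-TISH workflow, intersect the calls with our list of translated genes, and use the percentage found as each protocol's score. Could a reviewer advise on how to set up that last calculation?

The main change I recommend is a length requirement, since a plain intersection credits a gene for a single shared base. Untuned Ribo-TISH, keeping the best call per start, often reports small pieces of genes in E. coli, Salmonella Typhimurium, Listeria monocytogenes and Pseudomonas aeruginosa, where lenient matching raises sensitivity around tenfold. The comparison below will show whether your Lactococcus workflow does likewise.

For each library, require a gene's coding region and one call on its strand to cover at least 70% of each other:

`bedtools intersect -u -s -f 0.7 -r -a translated_cds.bed -b calls.bed | wc -l`

Express this as a percentage of the listed genes, and tabulate it beside the results for `-f 0.01` and `-f 0.9`. If the 1% score far exceeds the 70% score, view some genes responsible for the gap, distinguishing truncated internal calls from adjacent or overlong ones. Add a shared stop if frame matters, but don't substitute it, because in-frame fragments pass that test too.

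Compare the two protocols on their 70% scores.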